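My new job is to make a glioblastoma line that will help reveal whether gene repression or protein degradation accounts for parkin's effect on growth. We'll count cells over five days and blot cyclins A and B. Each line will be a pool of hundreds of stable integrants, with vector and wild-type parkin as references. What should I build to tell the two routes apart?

Clonal quirks are the standard worry in growth comparisons, but large pools should average them out. The harder matter is that I need to subtract one activity from a molecule while sparing another. When activities share a structure, an edit can take out both, making the targeted one look indispensable. I remember that a mutation meant to stop an equine virus's RNA-export protein from binding itself also upsets its nuclear localization, so self-binding appears essential even for RNAs that hardly need it.

My reflex would be to mutate parkin's catalytic cysteine. If repression went with it, cyclins and growth might return to vector levels, and I'd wrongly dismiss transcription.

In fact C431S does weaken repression of both cyclin mRNAs here, and I can't assume that another substitution would spare it. I'll leave the active site alone and put a nuclear export signal on the N-terminus. I'll image and fractionate, expecting depletion rather than an empty nucleus, and bring wild type down to the fusion's abundance. Before counting cells, I want to see both transcripts released while cyclin B protein still falls. Any growth effect lost on export will then point to a nuclear activity, and I'll check promoter occupancy and cyclin half-lives before calling it repression.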